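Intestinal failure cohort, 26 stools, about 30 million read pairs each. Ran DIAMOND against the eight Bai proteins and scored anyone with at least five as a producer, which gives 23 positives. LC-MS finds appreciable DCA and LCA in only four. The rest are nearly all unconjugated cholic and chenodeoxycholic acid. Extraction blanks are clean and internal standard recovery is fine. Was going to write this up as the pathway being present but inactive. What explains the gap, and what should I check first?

Most of your 23 positives are probably false, so I wouldn't write this up as present but inactive yet. BaiA, BaiB, BaiCD, BaiF and BaiH belong to large families of short-chain dehydrogenases, CoA ligases, CoA transferases and flavin oxidoreductases. With only eight references, DIAMOND has nowhere better to place reads from their relatives. The Enterobacteriaceae and lactobacilli that often dominate intestinal failure stools could collectively supply all five, meeting your cutoff without any bai operon. Your chemistry fits that, showing working deconjugation and plenty of substrate but little 7α-dehydroxylation.

First, tabulate read counts and percent identity for each gene, comparing the four DCA-positive samples with the rest. Look especially at baiE, which encodes the dehydratase, along with baiG and baiI. If the discordant samples have little or none of these and mostly 30 to 50% identity hits to the other five, you have your explanation. Searching a few dozen of those reads against a full protein database should reveal what they really are.

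Then rerun with a broader reference set, including Peptacetobacter hiranonis, Eubacterium sp. c-25 and uncultured Oscillospiraceae carriers, plus non-Bai homologs as decoys. Start at about 80% identity over at least 30 amino acids and keep best hits only. Base the call on baiE, with at least two independent fragments. Treat baiG and baiI as support, since some producers lack one, and expect the other five but never let them substitute. This rule isn't well validated, so check it against your LC-MS. Normalize to single-copy genes, and run a known producer and an E. coli genome through as simulated read controls. Where coverage permits, assemble and look for the genes together on a contig.

If convincing operons survive in samples without DCA, the producers may be too scarce, or transit too fast and the lumen too acidic for conversion. Check stool pH, recent antibiotics and whether each patient has colon in continuity. To claim inactivity, you would want bai transcript measurements or an anaerobic incubation of fresh stool with labeled cholic acid, alongside a healthy control. If baiE is missing from the discordant samples, the finding is that most of these patients have no detectable producers, which agrees with your LC-MS.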